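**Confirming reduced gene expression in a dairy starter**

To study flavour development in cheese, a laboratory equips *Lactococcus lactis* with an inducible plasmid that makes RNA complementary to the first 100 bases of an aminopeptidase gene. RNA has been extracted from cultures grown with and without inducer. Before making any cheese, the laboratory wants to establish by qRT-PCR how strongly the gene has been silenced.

Choose an amplicon that straddles the edge of the targeted region, with the forward primer near +20 from the start codon and the reverse near +180. Lacking the reverse site, neither the antisense nor its plasmid amplifies exponentially, as both would with two internal primers. Placing both primers downstream risks a false negative, because the paired site can be depleted while the remaining message persists. Evidence for this local loss is limited and varies between laboratories, so test it by running a downstream amplicon alongside and reporting the two separately.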